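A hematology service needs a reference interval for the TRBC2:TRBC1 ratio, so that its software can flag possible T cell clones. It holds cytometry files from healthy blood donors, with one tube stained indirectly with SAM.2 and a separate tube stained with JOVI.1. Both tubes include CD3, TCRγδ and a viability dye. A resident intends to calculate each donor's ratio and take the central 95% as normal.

**1. What could distort the limits?**

The numerator depends on the antibody. Indirect SAM.2 staining may capture nearly all TRBC2+ cells in one donor and only around two thirds in another. This lowers and spreads the ratios, potentially hiding TRBC1+ clones. Normalizing to single positives leaves each ratio unchanged.

**2. How can the existing files be checked?**

Evidence from different laboratories conflicts, so a local check matters. Wherever a healthy donor shows two clean TRBC1 peaks, calculate 100 × TRBC1-negative αβ cells / all αβ cells. A SAM.2 percentage more than a few points lower suggests undercounting. This inferred figure is only a fallback, and a ratio near the typical 1.6 proves nothing by itself.

**3. What should the final interval rest on?**

Stain both chains together in fresh donor samples, using reagents that resolve two clusters with very few double negatives. Derive the ratios from live, single CD3+TCRγδ− cells, and test patients with that same validated panel. TRBC1 alone could misclassify tumors lacking both chains and show spurious dim subsets in people without T cell cancer.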